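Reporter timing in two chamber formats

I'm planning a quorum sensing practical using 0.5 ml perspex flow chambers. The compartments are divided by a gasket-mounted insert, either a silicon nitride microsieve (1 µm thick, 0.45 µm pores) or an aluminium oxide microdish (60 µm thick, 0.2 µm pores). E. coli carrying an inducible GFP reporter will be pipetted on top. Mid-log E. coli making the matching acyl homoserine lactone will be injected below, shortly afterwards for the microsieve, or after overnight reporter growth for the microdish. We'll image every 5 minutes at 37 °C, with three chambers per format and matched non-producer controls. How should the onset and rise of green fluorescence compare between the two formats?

Expect broadly similar timing in both formats. As a rough estimate, fluorescence should appear within 30 to 60 minutes of adding producers and rise strongly over the next hour or two, while the controls stay faint.

The thickness difference matters little. Acyl homoserine lactone diffuses across 60 µm of water-filled pores in seconds to tens of seconds, well within one imaging interval. The slow steps are signal accumulation, GFP synthesis and maturation, which both formats share. The overnight microdish reporters may start brighter and respond somewhat more sluggishly, so compare fold changes and attribute modest differences to cell state.

Could producers cross over and induce the reporters from the same side? E. coli cells are roughly 0.8 to 1 µm wide, so both pore sizes should retain them over these few hours with a seated gasket. An occasional stray would also make negligible signal beside the tens of millions of producers below, whose signal already crosses freely. You can therefore present the rise as signalling between separated populations.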